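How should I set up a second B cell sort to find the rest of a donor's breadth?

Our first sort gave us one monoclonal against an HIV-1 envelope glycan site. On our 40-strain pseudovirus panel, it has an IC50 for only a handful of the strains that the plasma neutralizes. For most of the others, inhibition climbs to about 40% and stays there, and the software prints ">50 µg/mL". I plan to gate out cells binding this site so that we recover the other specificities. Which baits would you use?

Before choosing baits, check that another specificity is really missing. Your antibody seems to block only part of each virus population. Such curves never reach 50% at any dose, so IC50 scoring files real activity under resistance. Your gate could exclude exactly the cells you need.

1. Refit percent inhibition as y = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a freely fitted plateau T. If several plateaus lie near or below 50%, move the entire panel to IC20. This is the change that matters most.

2. Compute IC20 = m × [20/(T − 20)]^(1/h), the dose giving 20% absolute inhibition. A strain is sensitive if T exceeds 20 and inhibition reaches 20% by 50 µg/mL, reproducibly and with a dose response.

3. Titrate an irrelevant antibody on the same strains at the same doses. It should give no IC20 values, and known weak neutralizers should not turn broad. If noise carries controls over the line, raise the threshold above their scatter. Never adjust it to improve the plasma match.

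4. Compare the sensitive strains with those positive for plasma, for instance at ID50 above 100. Calculate Spearman's correlation of IC20 with ID50, tying resistant strains at the least potent rank. Look for overlapping calls and a strongly negative coefficient.

5. Record maximum inhibition for each strain and breadth at IC20, IC50 and IC80. Poor IC50 coverage does not disqualify a match.

6. Check that established epitope mutant pseudoviruses that resist the antibody also lose plasma sensitivity.

If these agree, use baits that retain this site and collect the cells binding it. Your clone cannot itself produce an ID50 where it stalls at 40%, so stronger relatives are likely, though not guaranteed. If they disagree, sorting for other sites is reasonable.

The evidence for this cutoff is narrow, so rely on your controls, and do not read IC20 breadth as protection.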